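Bystanders in a sample can make a target seem scarce. In sequencing preparation, the enzyme mix USER II opens few hairpin adapters on DNA left in its heated ligation mixture, but opens most after purification. Carryover is probably responsible, though the component is unknown.

Likewise, PCR can overlook intestinal parasites in cats because inhibitors follow the DNA out of the faeces. A solvent wash before extraction lessens the inhibition. Both reactions depend on what else is in the tube.

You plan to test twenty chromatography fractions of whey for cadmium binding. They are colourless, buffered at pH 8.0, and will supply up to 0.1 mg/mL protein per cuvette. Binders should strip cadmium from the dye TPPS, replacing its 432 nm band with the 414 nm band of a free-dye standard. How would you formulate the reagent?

Match the parts:

- **The mixture** was a ligation or faecal extract, and is now a whey fraction.
- **The vulnerable step** was cutting or amplification, and is now seeing free dye.
- **The interferent** was removable, but is now protein, which you need to keep.
- **The suspected error** is again a shortfall, so binding fractions could be discarded.

Proteins can capture metal-free TPPS and red-shift it, disguising its release. Suppress this by adding 0.1% SDS to complex preformed from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. To verify the recipe for whey, test your richest fraction with EDTA added, and look for the 414 nm peak.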